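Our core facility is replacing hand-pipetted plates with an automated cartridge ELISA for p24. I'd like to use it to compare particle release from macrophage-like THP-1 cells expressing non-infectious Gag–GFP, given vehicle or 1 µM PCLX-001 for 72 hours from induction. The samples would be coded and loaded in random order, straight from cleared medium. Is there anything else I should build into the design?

Add a separation step. An automated ELISA still counts free p24 together with p24 in particles. In your cells this treatment about triples the antigen in the medium while leaving particles undetectable, so better precision would only make the wrong conclusion more convincing. Unassembled Gag probably accounts for the rise.

Ultracentrifuge the cleared medium through a 20% sucrose cushion and blot the pellets for Gag. Include treated medium spiked with vehicle supernatant to show that particles are recovered. Keep your coding and randomization, and take the release comparison from the blot.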